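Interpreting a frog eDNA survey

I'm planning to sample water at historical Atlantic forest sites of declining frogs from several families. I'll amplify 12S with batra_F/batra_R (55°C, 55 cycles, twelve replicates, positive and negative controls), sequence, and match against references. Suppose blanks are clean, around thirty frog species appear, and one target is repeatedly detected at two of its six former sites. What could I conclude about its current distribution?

I start with the frog shedding DNA. It has to reach the water, so a stream with tadpoles gives a much better signal than adults living in litter or bromeliads. The DNA then dilutes, degrades, settles or drifts downstream, and only a little reaches my filter and survives extraction. These losses could easily hide a sparse population, and twelve PCR replicates cannot recover molecules that were never collected. Drift also means that a positive may come from somewhat upstream.

In the PCR, I wonder whether primer mismatches could suppress a target. That is possible for an untested species, but this one amplifies repeatedly at two sites, so the primers evidently work on it. Explaining the other four would require population-specific changes at conserved binding sites, which is unlikely. Thirty detected species also argue against general failure, although I would check binding sites for targets never detected.

Finally, reads become names. Fifty-five cycles can amplify trace contamination, but clean blanks and repeated, site-specific detections make that a poor explanation. The short fragment does need to distinguish the target from local relatives, which I can check in the reference alignment.

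Given a diagnostic match, I would conclude that the species persists at, or just upstream of, at least two of its six historical sites. At the other four it was not detected, which does not establish local extinction or a two-thirds range loss. I would follow up the positives with call and tadpole surveys and resample the others in the breeding season.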